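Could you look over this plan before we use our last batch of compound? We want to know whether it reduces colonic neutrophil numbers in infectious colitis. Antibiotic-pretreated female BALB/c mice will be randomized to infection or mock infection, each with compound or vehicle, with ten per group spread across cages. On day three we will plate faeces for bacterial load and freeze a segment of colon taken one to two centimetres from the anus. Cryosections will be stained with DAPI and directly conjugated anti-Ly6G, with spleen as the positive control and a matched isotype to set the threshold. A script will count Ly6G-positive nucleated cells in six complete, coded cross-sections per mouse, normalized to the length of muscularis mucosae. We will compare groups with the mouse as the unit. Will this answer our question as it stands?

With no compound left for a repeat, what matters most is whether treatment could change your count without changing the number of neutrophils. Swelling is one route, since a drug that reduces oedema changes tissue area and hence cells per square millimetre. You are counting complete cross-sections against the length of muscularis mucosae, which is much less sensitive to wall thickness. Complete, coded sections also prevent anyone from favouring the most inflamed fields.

Complete sections include the epithelium, however, and it has been found experimentally that distal colonocytes carry Ly6G, even in healthy animals. Nothing about the marker's behaviour in blood or spleen would warn you of this. Your segment lies in that region, so many of the script's positive cells could be epithelial, with the spleen and isotype controls both looking perfect. If the compound changes how much epithelium survives infection, the count could move without any change in neutrophils, and the mock groups would not correct it.

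The evidence comes from small numbers of mice and may depend on the antibody clone. Before dosing, stain spare healthy distal colon for Ly6G and E-cadherin, and look for continuous double-positive rows along the surface or crypts.

My answer is no, until the readout is changed. Have the script exclude E-cadherin-positive cells and identify neutrophils by neutrophil elastase, and check by eye for ring-shaped or lobed nuclei where cells are wedged in the epithelium. Your groups, plating, length normalization and analysis by mouse can all stay as written.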